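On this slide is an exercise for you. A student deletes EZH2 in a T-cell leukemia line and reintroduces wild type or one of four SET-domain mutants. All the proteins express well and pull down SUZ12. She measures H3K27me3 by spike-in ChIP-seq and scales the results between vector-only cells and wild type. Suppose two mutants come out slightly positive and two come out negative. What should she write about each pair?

Notice that her reference cells are the only ones with no EZH2 protein in PRC2. That matters because EZH1 uses the same partners. EZH1 protein can climb after the knockout, and it drops back when EZH2 returns, even an EZH2 that cannot methylate anything. Her reference may therefore enjoy a backup that all four mutants have lost.

Let's say vector-only cells sit a fraction f of the way from inactive enzyme to wild type. True activity a then reads as (a − f)/(1 − f). Try f equal to one fifth, and a merely inactive protein scores minus 25 percent. She needs no special dominant-negative mechanism to explain that, and her positive pair may be stronger than they look.

Before writing, she should repeat the experiment with a catalytically dead rescue, such as Y731F, verified for equal expression and assembly. In each replicate, she takes mutant minus dead, divides by wild type minus dead, and multiplies by a hundred.

The EZH1 explanation is a correlation from a single line, so she should also blot for it and report where vector-only cells fall on her new scale.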